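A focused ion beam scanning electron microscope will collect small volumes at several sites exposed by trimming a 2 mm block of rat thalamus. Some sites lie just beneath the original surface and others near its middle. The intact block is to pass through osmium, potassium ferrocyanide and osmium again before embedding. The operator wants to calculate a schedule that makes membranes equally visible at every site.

Backscattered electrons report the metal left at each site after all the baths. Osmium enters by diffusion, so its arrival time grows roughly as depth squared: t₂ = t₁(x₂/x₁)².

Now let ferrocyanide reach depth x at time a(x). A bath of duration T gives a local exposure of T − a(x), or zero if it has not arrived. Treating the centre requires T to exceed a(centre), but the surface experiences all of T. Because ferrocyanide can remove osmium, and eventually disintegrate tissue at room temperature, T also has an upper bound. The square law says nothing about that bound, and laboratories disagree on its value.

T must therefore come from experience. Follow a matching validated protocol through every step; 17–22 hours at room temperature with osmium afterwards can serve brain of this size. Failing that, expose fully osmicated spares to buffered 2.5% ferrocyanide for several durations between 90 minutes and 24 hours, and process them alike. Image shallow and deep sites, then select the smallest T giving clear deep membranes without a faded or crumbling margin.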